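Choosing histone-free promoters

A signalling biologist would naturally assume that an antibody against a kinase's target motif detects only complete matches. It also binds partial ones, so a list of perfect matches undercounts the detected sites, and the band can survive mutation of the only listed site.

Similarly, a microbiologist tracking Listeria innocua through a dairy may require DNA fingerprints from two enzymes. Certain persistent strains yield only one, possibly because methylation blocks cutting, and vanish from the records. Both rules describe the familiar case so strictly that real exceptions go uncounted.

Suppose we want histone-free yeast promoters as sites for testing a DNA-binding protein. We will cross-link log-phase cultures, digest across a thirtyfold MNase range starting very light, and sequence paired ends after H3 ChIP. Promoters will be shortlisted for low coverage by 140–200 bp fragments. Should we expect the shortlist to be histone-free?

Expect it to include occupied promoters. Full length is our equivalent of the perfect motif or second fingerprint, and fragile nucleosomes lack it because even the lightest digest cuts inside them. Roughly half of yeast promoters carry particles that could be missed this way. Unlike the dairy strains, they cannot be recovered just by keeping everything, as intact nucleosomes dominate an all-size profile.

1. Separate fragments under 140 bp in every digest, and normalize each set to its own total.
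2. Call candidates in the lightest digest's short fragments, requiring at least five fragments each.
3. Retain those overlapping no ordinary nucleosome, or having at least fourfold more normalized short than mononucleosomal signal.
4. Confirm that their signal declines with heavier digestion, and strike those promoters from the shortlist.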